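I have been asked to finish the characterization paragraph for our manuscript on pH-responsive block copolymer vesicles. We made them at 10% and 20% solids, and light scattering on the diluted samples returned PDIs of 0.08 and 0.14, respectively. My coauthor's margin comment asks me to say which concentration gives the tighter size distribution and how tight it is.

Most people would call the 0.08 sample narrow and quote its square root. I cannot, because this intensity-weighted index is swayed by aggregates and nearly blind to small particles. It can pass a broad sample and even invert our comparison. I will check both samples for mixed morphologies by TEM, fit a vesicle model to small-angle X-ray data, and compare the radius standard deviation divided by the mean radius. About 15% counts as relatively narrow, and about 30% as broad. Meanwhile, my paragraph will report the readings and leave uniformity unresolved.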